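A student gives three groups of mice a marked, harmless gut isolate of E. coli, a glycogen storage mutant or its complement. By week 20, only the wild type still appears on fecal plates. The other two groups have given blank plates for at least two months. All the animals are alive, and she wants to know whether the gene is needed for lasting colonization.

**What would "both strains were cleared" get wrong?** It equates shedding with carriage. After months of negative feces, gut contents can still hold 10 to 100 times the fecal detection limit. How often is uncertain, so she must check her mice.

**What should she measure?** At one endpoint, she should selectively plate weighed final feces and separate proximal small intestinal, ileal, cecal and colonic contents from every mouse, including fecal-negative ones.

**How should she judge rescue?** She should compare CFU/g within each segment, because a complement that stops shedding can still match the wild type internally.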